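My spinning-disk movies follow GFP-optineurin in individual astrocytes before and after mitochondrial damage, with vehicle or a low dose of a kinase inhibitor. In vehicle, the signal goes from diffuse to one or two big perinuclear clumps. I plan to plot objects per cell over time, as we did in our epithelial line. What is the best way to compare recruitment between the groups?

Plotting object number is customary, but it levels off once a clump appears. It can register the damage response yet overlook a drug that merely shrinks and dims the clump.

In every frame, segment whole clumps and calculate each cell's total clump area and its ratio of mean clump fluorescence to mean remaining cytoplasmic fluorescence. Compare those curves across independent cultures. Without clumps, area is zero and the ratio undefined, so plot that fraction of cells separately. Because this extrapolates from sparse parkin evidence, verify that gentler damage produces intermediate curves.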